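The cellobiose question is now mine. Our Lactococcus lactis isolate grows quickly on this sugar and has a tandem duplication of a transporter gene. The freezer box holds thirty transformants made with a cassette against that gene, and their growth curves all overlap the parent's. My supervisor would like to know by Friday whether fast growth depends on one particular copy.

The natural move is to pool the curves, assume thirty clones cover both knockouts, and declare either copy sufficient. But recovery can be so lopsided that the important knockout never appears. I will first genotype every clone, amplifying across the insertion site from outside the duplication for the front copy and from the junction for the rear one, checking that both remain. Each curve then speaks only for the copy disrupted. Should one class be missing, I will assay that copy's upstream region with a reporter and list its necessity as unresolved.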